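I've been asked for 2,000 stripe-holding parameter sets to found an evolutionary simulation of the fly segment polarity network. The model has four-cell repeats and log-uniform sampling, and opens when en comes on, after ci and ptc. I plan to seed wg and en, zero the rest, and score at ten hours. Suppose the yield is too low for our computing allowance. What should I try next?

Before narrowing any ranges, I should ask whether my first time point resembles the embryo. I would be emptying pools that are already full at that stage. A model started that way has to refill them, and if it has several stable states, the disturbance can decide which one it ends in. Running longer won't undo that.

Here the late arrival is CN, the repressor made from CI. While it builds up, WG can turn on en in the wrong cells. I'd be discarding perfectly good founders and blaming their parameters.

So zeroing ci, ptc and their proteins is what I'll change first, since it can cut the yield about sixfold, depending on equations and ranges. For every parameter set, I'll isolate ci, CI, CN, ptc and PTC in one cell, with EN and HH at zero, and solve for their steady state. That calls for a root finder and several guesses, because the subnetwork can oscillate. The values go into all cells outside the en stripe, wg cells included, while en cells keep their zeros. Then I'll rerun the same draws and record both yields before sampling any more.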